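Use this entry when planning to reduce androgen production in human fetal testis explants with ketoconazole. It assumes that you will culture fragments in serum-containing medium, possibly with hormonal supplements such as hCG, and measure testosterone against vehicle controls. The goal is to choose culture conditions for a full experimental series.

1. Do not add hCG automatically. Ketoconazole at 1 µM lowers testosterone without it, in the second trimester too, and a small amount of evidence indicates that including it can leave suppression undetectable.

2. Pilot vehicle and ketoconazole in medium with hCG and medium without it. Outcomes vary by laboratory, and a few fragments cost less than a failed series.

3. Represent at least three fetuses of the intended age in every group, with replicates, because samples vary.

4. Assay the first and last collections individually. Combined medium can disguise a late loss of control secretion.

5. Express each drug effect as a percentage reduction from its own fetus's vehicle in the same medium. Comparing p-values does not tell you which effect is larger.

6. Include hCG when stimulated secretion is your subject or unstimulated controls drop to the quantification limit, since those cases need stimulation. Confirm suppression under those conditions.

7. In other cases, follow the pilot. Retain hCG if suppression is preserved, because it is more physiological. Exclude it if suppression suffers and controls continue producing testosterone on their own.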